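Half an hour in arsenite speckles cultured human cells with stress granules, small gatherings of RNA and protein. Drugs that block RNA splicing can largely prevent this. Test those drugs only on unstressed cells, however, and the suppression is invisible, since the untreated cells have hardly any granules either.

Cancer biologists meet a similar difficulty with p53, a brake on growth. Given uninterrupted supplements, certain engineered breast cells form colonies whether or not they have it. Three days without supplements exposes the difference, possibly by applying the brake. In both examples, disabling something has little visible consequence until the occasion for using it arises.

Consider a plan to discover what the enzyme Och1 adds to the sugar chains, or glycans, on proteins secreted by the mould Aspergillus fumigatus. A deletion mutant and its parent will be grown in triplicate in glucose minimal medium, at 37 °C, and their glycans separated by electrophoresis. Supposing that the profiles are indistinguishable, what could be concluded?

The design samples just one pared-down way of life, and machinery that is idle there can be removed unnoticed. The deletion corresponds to the splicing drug or the loss of p53, and minimal medium to the undisturbed culture. Matching profiles would show only that Och1 makes no detectable contribution in that medium. Calling it inactive would underestimate it.

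In fact, the parent makes Och1-dependent glycans in Sabouraud broth, a mixture of glucose and protein digests, although none are detectable in minimal medium. Unlike the human cells, the mould reveals the difference when better fed. Gene expression is probably responsible, and the triggering ingredient is unknown.

Grow both strains in both media for three days. Deal with the broth's own glycans by using a single batch and analysing a fungus-free sample. Finally, give the mutant a permanently active copy of the gene. Extra glycans from that strain in minimal medium distinguish a capable but unused enzyme from one that does not work.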